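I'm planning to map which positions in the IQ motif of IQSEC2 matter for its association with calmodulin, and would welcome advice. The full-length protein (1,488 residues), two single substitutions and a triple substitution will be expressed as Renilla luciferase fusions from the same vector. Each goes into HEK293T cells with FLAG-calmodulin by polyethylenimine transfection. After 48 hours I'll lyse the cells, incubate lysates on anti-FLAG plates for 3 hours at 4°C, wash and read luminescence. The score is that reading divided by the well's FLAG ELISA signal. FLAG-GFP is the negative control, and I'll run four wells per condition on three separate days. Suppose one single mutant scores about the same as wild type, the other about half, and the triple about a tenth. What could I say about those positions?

The score reflects IQSEC2 retained per unit of captured calmodulin, so a mutant could score low simply because its cells transfected or survived poorly. However, these constructs share a vector and differ at no more than three of 1,488 residues, which gives little reason for unequal delivery. Chance variation would show across your three days, and cell loss large enough to explain a twofold or tenfold drop should be visible in the wells. Reading luminescence in a little input lysate would document comparable amounts of each fusion. Weaker association is much the likelier explanation for substitutions within a calmodulin-binding motif.

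With wild type well above FLAG-GFP, you could say that the first position tolerates the substitution tested, while the second contributes to association, although changing it leaves substantial binding. The triple substitution removes most association, or all that is detectable if it matches FLAG-GFP. Those three residues are therefore collectively important, supporting the IQ motif as the main determinant of calmodulin association in this assay.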